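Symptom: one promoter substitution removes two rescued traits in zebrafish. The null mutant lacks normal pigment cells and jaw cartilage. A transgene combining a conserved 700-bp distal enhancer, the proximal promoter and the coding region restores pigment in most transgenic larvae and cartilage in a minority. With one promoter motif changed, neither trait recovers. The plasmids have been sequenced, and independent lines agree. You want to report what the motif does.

Possible cause: The enhancer may be trimmed so closely that it barely supports cartilage. Losing even a small promoter contribution would then abolish rescue. More lines cannot settle this, because they would all carry the same fragment.

Remedy: Reclone the enhancer with several kilobases of native flanking DNA, and pair each length with the intact and mutated promoters. For pigment and cartilage separately, calculate the fraction of transgenic null larvae rescued. Include wild-type and empty-vector controls, and stain the cartilage so that partial structures are counted. Base your conclusions, and any further mutations, on the length whose intact version comes nearest to wild type for both traits.

Interpretation: If cartilage returns with the long mutated construct while pigment stays absent, cartilage can form without the motif. If both still fail despite strong rescue by the intact version, a shared requirement is more credible. Edit the native site before calling it absolute.

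Limits: This advice rests on narrow evidence from Lotus NIN. The 5 kb suitable there may not suit your gene.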